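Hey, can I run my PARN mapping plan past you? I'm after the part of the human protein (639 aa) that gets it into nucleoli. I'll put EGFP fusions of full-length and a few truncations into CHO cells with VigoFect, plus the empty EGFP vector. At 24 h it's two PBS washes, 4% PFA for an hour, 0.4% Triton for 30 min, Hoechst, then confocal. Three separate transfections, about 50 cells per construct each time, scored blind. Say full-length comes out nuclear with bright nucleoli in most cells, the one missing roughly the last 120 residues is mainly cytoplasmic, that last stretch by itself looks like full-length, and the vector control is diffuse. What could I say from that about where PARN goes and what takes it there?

The first consideration is whether the small fusion could reach nucleoli without carrying any targeting information. EGFP plus 120 residues is roughly 40 kDa, small enough to diffuse through nuclear pores over 24 hours. Diffusion alone, however, would give the even distribution seen with empty vector. Bright nucleoli require retention, and the diffuse control shows that the PARN sequence supplies it. An isolated basic fragment might stick to nucleolar RNA incidentally, but that is an unlikely explanation when full-length protein shows the same pattern and loses it on removal of that stretch.

The deletion could also be cytoplasmic because it misfolds. That would matter more if it were the only evidence. The cut removes a largely disordered tail while leaving the nuclease, R3H and RRM domains essentially intact, and the tail alone gives the complementary positive result. Without obvious aggregates, misfolding is a minor concern.

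Finally, nuclear import and nucleolar retention are separate steps. The deletion fusion, at roughly 85 kDa before dimerisation, is too large to enter efficiently by diffusion, so losing an import signal would keep it from nucleoli even if it could still bind there. This leaves the mapping intact. Adding a heterologous nuclear localisation signal to the deletion would be needed only for the further claim that no other part of PARN can bind nucleoli.

The results would therefore support the conclusion that EGFP-tagged human PARN is nuclear and enriched in nucleoli in CHO cells, and that its C-terminal region, approximately residues 520–639, is necessary for that distribution and sufficient to confer it on EGFP. The plan is sound for that purpose, and finer deletions or basic-residue substitutions within the tail could then locate the signals.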